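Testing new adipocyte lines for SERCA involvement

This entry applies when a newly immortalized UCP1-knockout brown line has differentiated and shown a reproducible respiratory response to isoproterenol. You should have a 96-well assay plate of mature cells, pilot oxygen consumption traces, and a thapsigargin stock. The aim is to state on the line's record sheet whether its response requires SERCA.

1. Measure untreated cells (B) in medium with glucose and 2% fatty-acid-free albumin. Never pretreat, because thapsigargin can elevate resting respiration before you have recorded it.
2. Inject 5 μM thapsigargin or vehicle and read at six-minute intervals for about an hour (D). This exposes any elevation.
3. Inject 100 nM isoproterenol and capture the maximum (P). Follow with oligomycin to check ATP linkage, then antimycin A.
4. Enter 1 − (P − B)drug / (P − B)vehicle on the sheet, using group means. Subtracting D or drug-only wells instead can show inhibition even when the maxima are identical.
5. Mark dependence as plausible only if P − B drops in healthy cells, since toxicity also lowers respiration.
6. Run FCCP wells to detect a ceiling, and block ATGL plus HSL as a positive control, which should abolish most of the response.
7. Cross-check with SERCA2 knockdown and 20 μM BAPTA-AM, because albumin may bind thapsigargin. Little dependence is expected, but the evidence is slim, so test every line.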